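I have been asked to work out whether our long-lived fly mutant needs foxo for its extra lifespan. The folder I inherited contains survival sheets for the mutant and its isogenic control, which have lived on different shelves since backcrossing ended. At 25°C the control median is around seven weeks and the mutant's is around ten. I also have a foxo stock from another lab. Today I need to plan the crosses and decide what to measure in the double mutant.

A quick cross could convince me that foxo is required when I had merely infected the long-lived line. Ten weeks is a normal lifespan, so perhaps my control is sick. Nora virus is widespread, easy to miss, and passed in feces. Losing a fraction f of control lifespan yields a false gain of f/(1−f), and f = 0.3 would explain my entire gap. Its true cost is poorly established, so I need to check directly.

I will run RT-qPCR on three-week-old flies from all three stocks, including a known positive and a host reference gene. If anything is positive, embryos from every line get 3% bleach for three minutes and two distilled-water washes of a minute each. I cannot count on shared infection cancelling, since genotypes may suffer unequally. Their bacteria can come from fresh food, with nothing transferred from untested vials. I will keep them apart and retest the offspring, the finished double mutant, and each aging cohort.

Before crossing, I will repeat the original comparison in three clean cohorts. If the control catches up, I have no extension for foxo to explain.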